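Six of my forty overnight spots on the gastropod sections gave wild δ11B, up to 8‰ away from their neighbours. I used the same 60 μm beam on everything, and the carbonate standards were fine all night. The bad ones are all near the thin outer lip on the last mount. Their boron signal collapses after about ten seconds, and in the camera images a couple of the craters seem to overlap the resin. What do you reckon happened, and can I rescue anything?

The laser almost certainly drilled through the thin lip after about ten seconds, and a couple of spots clipped resin as well. After breakthrough you were averaging a weak, noisy signal with whatever boron the resin contains. Some should be rescuable.

1. Inspect all six craters under a microscope. Reject any that overlap resin at the surface, since they were mixed from the first pulse.
2. For the others, integrate only the early signal, perhaps seconds 2 to 8. Choose the cutoff from the intensity, so that the ratio doesn't sway you.
3. Reprocess the standards with the same window to match downhole effects. Expect errors two to three times those of a 40-second spot.
4. Try that window on several good spots too. If they keep their values and the rescued spots have normal intensities and flat ratios, report them, flagged as shortened. Otherwise drop them, as resin may have penetrated the shell.

Check the other 34 traces for late breakthrough as well.

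For the rerun, stay at least 30 μm clear of the resin and use short lines along the growth bands to keep the pits shallow. Where there's no room, halve the repetition rate and stop at about 15 seconds, treating the standards alike. Ablate bare resin once so you can recognise its contribution.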